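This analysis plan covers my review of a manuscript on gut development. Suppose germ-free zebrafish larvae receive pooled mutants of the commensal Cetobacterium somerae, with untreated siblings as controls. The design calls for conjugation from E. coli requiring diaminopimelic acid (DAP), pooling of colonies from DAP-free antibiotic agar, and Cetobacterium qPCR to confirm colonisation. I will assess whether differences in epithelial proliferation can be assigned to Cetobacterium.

Request E. coli testing of both inoculum and larvae, because Cetobacterium qPCR cannot reveal it. Comparable Bilophila pools can leave germ-free mice with E. coli in their stool DNA, which I think reflects surviving donor. The authors should plate both materials with and without DAP under conditions excluding Cetobacterium, run a donor positive control, and check colonies for a donor marker. Negative results need a detection limit. If E. coli appears, I will require them to report a mixed exposure and reproduce the proliferation difference with pure Cetobacterium before I recommend acceptance.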